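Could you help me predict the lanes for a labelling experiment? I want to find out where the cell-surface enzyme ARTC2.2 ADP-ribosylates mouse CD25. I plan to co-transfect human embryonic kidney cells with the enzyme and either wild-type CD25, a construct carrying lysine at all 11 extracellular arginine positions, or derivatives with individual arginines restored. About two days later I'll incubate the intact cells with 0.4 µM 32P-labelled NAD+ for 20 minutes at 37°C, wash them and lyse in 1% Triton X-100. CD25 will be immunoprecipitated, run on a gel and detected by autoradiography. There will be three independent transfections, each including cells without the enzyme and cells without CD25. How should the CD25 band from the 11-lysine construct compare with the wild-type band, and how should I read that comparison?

Let's start with the chemistry. ARTC2.2 transfers labelled ADP-ribose onto arginine's guanidino group. Lysine keeps the positive charge but lacks that group, so we have removed every extracellular acceptor. NAD+ stays essentially outside intact cells, and we wash before lysis, so cytoplasmic arginines should contribute little.

What else differs between our lanes? We are assuming that both proteins reach the surface and precipitate similarly. Eleven substitutions could impair folding or the antibody's epitope, and repeating the transfection would not cancel either error. However, arginine-to-lysine changes are conservative, and a severalfold loss would only weaken a band. To explain a blank lane, we would need to lose nearly all surface or recoverable protein. Any single-arginine derivative that labels strongly argues against that, since it still carries ten substitutions. Surface staining and a CD25 blot of the precipitates would check it directly.

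Could another labelled protein come down at the same position? The enzyme modifies many surface proteins, but our lane without CD25 reveals nonspecific carryover, and our lane without enzyme reveals enzyme-independent labelling.

We should therefore see a clear wild-type band at roughly 50 to 60 kDa and little or nothing above background for the 11-lysine construct. Given comparable surface expression and recovery, we read that as labelling that requires CD25's extracellular arginines. The restored derivatives then tell us which positions can accept the label, although their intensities need not match each site's share in the wild-type protein.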